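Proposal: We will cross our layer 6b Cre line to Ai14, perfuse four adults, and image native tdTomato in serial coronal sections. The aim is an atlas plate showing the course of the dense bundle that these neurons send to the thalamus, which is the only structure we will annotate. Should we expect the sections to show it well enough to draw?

Review: I paused over the use of one fixed labeling strength to decide what gets drawn, since a setting adequate for strong signals can erase weaker ones. Hydrogenase gels stained under dilute hydrogen, for instance, show some active complexes and omit others, probably those needing more gas. Likewise, Ai14 can display layer 6b's thalamic pathway while missing its callosal one. Calling a projection absent would require strong viral labeling of one hemisphere and a search of both tract and target.

That error, however, needs a faint target whose invisibility is taken as evidence, and this proposal contains none. Its sole subject is the dense bundle, precisely what the reporter shows well. Expect a bright pathway that can be followed into the thalamus, and proceed with the cross as written.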